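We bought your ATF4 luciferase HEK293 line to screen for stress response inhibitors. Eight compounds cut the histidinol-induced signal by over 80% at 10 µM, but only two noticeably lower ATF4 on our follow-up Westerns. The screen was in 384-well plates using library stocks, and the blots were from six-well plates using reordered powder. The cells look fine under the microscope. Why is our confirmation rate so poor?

Most likely, the other six inhibit luciferase or reduce reporter expression without touching the stress response. Two confirmations from eight is quite reasonable for a reporter screen.

Add each library stock to lysate from induced cells just before reading, since an immediate drop indicates enzyme inhibition or quenching. Then treat cells expressing a constitutive luciferase, ideally with a similar half-life, to catch general suppression. Include an ATP viability assay, because sick cells can look normal.

The next suspect is the material, as library stocks can contain active impurities, breakdown products or the wrong compound. Run stock and powder side by side in the reporter assay, using eight threefold dilutions from 30 µM. If only the stock works, check both by LC-MS.

If both work and pass the counterscreens, look at the blot conditions. Match serum, cell density, histidinol dose and pretreatment to the screen, and sample at about four hours and at the screen's endpoint. Lyse quickly, because ATF4 turns over fast.

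A weakly induced 5′UTR reporter can also overstate real inhibition. Under cysteine/methionine starvation, ISRIB can return luciferase to baseline while only partly lowering ATF4. Histidinol may differ, so check your fold induction and run both readouts with 200 nM ISRIB, using tunicamycin with and without ISRIB as the reference for a full block.

Before discarding any remaining compounds, measure ASNS and CHAC1 by qPCR. If your reporter is driven by ATF4 response elements, a real inhibitor could block ATF4 activity without lowering the protein. Also check your two confirmed hits by puromycin incorporation in unstressed cells, since general translation inhibitors lower ATF4 very convincingly.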